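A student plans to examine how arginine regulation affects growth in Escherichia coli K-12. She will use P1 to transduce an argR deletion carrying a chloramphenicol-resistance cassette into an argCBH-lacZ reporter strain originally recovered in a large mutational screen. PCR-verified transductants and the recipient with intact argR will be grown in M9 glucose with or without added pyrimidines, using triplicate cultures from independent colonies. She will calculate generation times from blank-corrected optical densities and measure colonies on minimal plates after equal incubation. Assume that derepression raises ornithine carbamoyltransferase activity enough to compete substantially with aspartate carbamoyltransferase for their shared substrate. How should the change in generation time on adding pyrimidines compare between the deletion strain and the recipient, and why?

Adding pyrimidines should shorten the generation time more in the argR deletion strain than in the recipient. The deletion strain should grow more slowly in unsupplemented M9 and recover to near the recipient's rate with supplementation, while the recipient should change little.

The shared substrate is carbamoyl phosphate. Ornithine carbamoyltransferase uses it to make citrulline for arginine synthesis, and aspartate carbamoyltransferase uses it to begin pyrimidine synthesis. Without ArgR, the arginine enzymes are made at high levels. Given the assumed competition, too little carbamoyl phosphate then enters the pyrimidine pathway, and the supply of UTP and CTP limits growth. An added pyrimidine such as uracil is converted to UMP by salvage, bypassing the contested step. The recipient can still repress its arginine enzymes, so it has much less of a shortage to relieve.

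A strain recovered from a mutational screen could carry a pyrimidine defect of its own, and some common K-12 lines are already mildly pyrimidine limited. To be mistaken for an effect of deleting argR, however, such a defect would have to differ between the strains being compared. Here the transductants inherit the recipient's reporter and background, and argR lies much too far from argCBH for one P1 fragment to replace both regions. Any existing requirement would also appear in the recipient, which is tested in both media. The additional response in the transductants therefore measures the effect of losing argR in this background.

The plates should agree with the growth curves. After equal incubation, the deletion strain should form smaller colonies than the recipient on unsupplemented minimal medium, and pyrimidines should largely remove the size difference.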